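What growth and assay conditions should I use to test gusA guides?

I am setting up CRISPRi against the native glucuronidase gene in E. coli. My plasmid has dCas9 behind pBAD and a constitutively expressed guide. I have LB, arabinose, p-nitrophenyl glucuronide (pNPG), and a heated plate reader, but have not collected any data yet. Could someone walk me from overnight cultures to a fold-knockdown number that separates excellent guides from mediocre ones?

Leave the arabinose on the shelf to begin with. The standard 0.2% can keep GusA low even with glucuronide present, most likely through catabolite repression. Every guide then looks effective, and a control given the same sugar only reveals the loss of range without fixing it. Meanwhile, pBAD can leak enough dCas9 for around 100-fold knockdown, even when the protein is faint on a Western blot.

1. Choose a few likely strong guides that target the non-template strand within about 500 bases of the start codon. Add a no-guide control, grown both with and without pNPG, and a gusA deletion if you have one.
2. Dilute overnights 1:50 into selective LB with 1 mM pNPG and no added sugar. Grow for three hours at 37°C. Avoid 2–5 mM pNPG, which slows growth.
3. Wash away the yellow product, measure OD600, and permeabilize with SDS and chloroform. These guides also silence the downstream transporter, so intact cells would confuse uptake with enzyme activity.
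4. Combine 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5. Read at 405–410 nm every minute at 37°C.
5. From the linear stretch, calculate units = 1000 × absorbance change per minute / (cell volume in mL × OD600). Fold knockdown equals the pNPG-induced control's units divided by the guide's units.
6. Look for a roughly 100-fold rise in the control with pNPG, and for good guides to approach the uninduced level. If both hold, screen everything without arabinose.
7. If no guide works well, step arabinose up from very low doses, accepting only those that preserve control activity. No harmless dose has been established. You could also express dCas9 from the glucuronide-responsive gusA promoter.

Redo the pilot whenever copy number, strain, or medium changes, including a move to two plasmids. If knockdown must start at a chosen time, you will need a tighter promoter.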